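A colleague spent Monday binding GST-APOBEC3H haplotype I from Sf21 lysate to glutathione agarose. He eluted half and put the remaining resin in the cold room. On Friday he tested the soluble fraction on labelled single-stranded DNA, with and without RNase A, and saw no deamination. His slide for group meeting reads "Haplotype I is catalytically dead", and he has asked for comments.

Purifying, eluting and then assaying is standard practice, but elution itself can leave this fusion with no measurable activity. Adding RNase does not exclude that explanation. The slide should say "inconclusive" until he has tested protein that is still bound. Monday's resin is a poor choice, because activity also declines in the cold room.

He should load new resin and wash it with cold PBS plus 250 mM NaCl, including 1% Triton X-100 in the first wash only. He should then immediately mix 2 µL of 1 µM substrate with 18 µL of 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. After two hours of mixing at 37°C, the supernatant goes through uracil DNA glycosylase, alkali and a denaturing gel.

The revised slide should show product as a fraction of product plus uncut DNA, beside E56A, no-glycosylase and uracil-oligonucleotide controls. Since the elution effect is thinly documented, a protein-matched eluate lane from the same batch belongs there too.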